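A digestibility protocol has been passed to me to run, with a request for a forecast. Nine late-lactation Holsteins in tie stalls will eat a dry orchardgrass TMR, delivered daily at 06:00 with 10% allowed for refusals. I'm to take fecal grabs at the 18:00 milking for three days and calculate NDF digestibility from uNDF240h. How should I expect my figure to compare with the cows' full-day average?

All twenty-seven observations will occupy a single position in the daily routine. For a steady quantity that wouldn't matter. For one that moves in a daily wave, I'd be measuring the height of one part of the wave very well, and my standard error would say nothing about its distance from the mean.

Fecal uNDF240h moves in that way, probably because meals and rumination send digesta onward in an uneven stream. Reasoning alone wouldn't tell me where the crest is, but on this sort of ration it falls at about twelve hours after feeding, exactly our milking time. More marker means higher calculated digestibility, so I expect to overrate this forage, perhaps by one to three points. That range is loosely supported, and I mustn't subtract it as a correction.

If the protocol stays as written, I'll describe the result as probably near the daily maximum. I'd rather amend it. The low for both marker and digestibility tends to come 0–4 hours after feeding, so adding a grab at the next 06:00 delivery, hour 24, and averaging it with hour 12 should roughly balance the excess. If I'm allowed only one collection a day, I'll move it to 14:00, hour 8, on all three days.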